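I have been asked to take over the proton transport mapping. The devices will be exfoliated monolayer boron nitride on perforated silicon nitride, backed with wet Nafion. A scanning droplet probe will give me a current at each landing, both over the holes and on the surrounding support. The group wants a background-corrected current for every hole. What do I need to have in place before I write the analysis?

My first instinct is to draw a circle around each hole and call everything outside it zero, since the nitride blocks protons. That would set my background too high. In these devices some wrinkles conduct from a hole out across the support, so I would be subtracting real signal from every result.

I therefore need topography before I can pick a blank. I'll ask for AFM images taken once the Nafion is on. They must be wider than my current maps, because a wrinkle in one frame may be fed by a hole outside it.

With the images aligned, I'll mark supported pixels that exceed the noise and trace the wrinkles through them. Activity on a wrinkle leading to any hole gets its own column, with no claim about how the protons travel, and is no reason to scrap a device. Activity lacking that connection sends me looking for a leak or damage.

Then I'll average the settled current on flat supported crystal, well away from rims and wrinkles, and subtract that value from each hole's pixels.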